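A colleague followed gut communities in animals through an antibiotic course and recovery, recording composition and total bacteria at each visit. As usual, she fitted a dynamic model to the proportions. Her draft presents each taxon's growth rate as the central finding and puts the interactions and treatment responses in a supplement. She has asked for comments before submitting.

Divide the totals by their grand mean, take the variance, and withdraw the growth claims if it is near or above 1. With such variable load, growth rates from log-ratio Lotka-Volterra fits may bear no resemblance to those from absolute fits, even though load multiplies only the interactions. Her supplement would then contain the sturdier material, because interactions carry over fairly well and treatment responses best. Support for this rule is slim, so she should also fit absolute abundances, subtract the reference taxon's coefficients, and compare each parameter class, using ridge throughout.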